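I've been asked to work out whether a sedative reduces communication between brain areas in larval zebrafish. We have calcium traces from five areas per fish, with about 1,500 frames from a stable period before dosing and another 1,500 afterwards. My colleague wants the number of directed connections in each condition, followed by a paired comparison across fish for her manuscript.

A quick autoregressive count could report a loss of connections that never existed. A few nonlinear couplings can create false links all over a network, so a drug that merely changed the form of those couplings might seem to disconnect the brain. The linear model may use other areas as stand-ins for inputs it cannot describe. Phase shuffling would break those relationships too, leaving false links looking significant. I need to validate each network before counting.

1. I'll fit a multivariate autoregressive model per fish and condition, with its order set by the Bayesian information criterion. The coefficient matrices A_m and frame rate fs give A(f) = I − Σ_m A_m exp(−2πifm/fs). Partial directed coherence (PDC) from j to i is |A_ij(f)|²/Σ_k|A_kj(f)|². I'll test it against at least 100 phase-randomised surrogates.

2. I'll compute partial mutual information on mixed embedding (PMIME), covering every plausible delay. Using nearest-neighbour estimates, I'll keep adding whichever lagged variable supplies most new information about the target's future until the gain is insignificant. Each driver scores MI(future; its selected lags | other selected lags)/MI(future; all selected lags), where MI is mutual information. Anything nonzero is a link.

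3. Most importantly, I'll compare densities and individual edges. Wherever PDC is much denser and sharply different, I'll suspect nonlinearity and set aside that entire PDC network, including its plausible parts. For nonlinear dynamics, I'll favour PMIME in both conditions.

4. I'll ask whether coupling occupies particular frequency bands. PMIME can fail there while PDC handles linear links reasonably well, so disagreement isn't proof. If coupling appears both nonlinear and band-limited, I'll call the drug effect unresolved.

5. The evidence is thin, labs disagree, and there is no established density cutoff. I'll therefore simulate known networks with our length and spectra, using linear, quadratic and band-limited couplings. Across about 100 realisations each, I'll tally every edge's detection rate, looking for true edges to be recovered and absent ones to appear at about my significance level or below.

Only counts from a measure that passes will go into the paired comparison.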